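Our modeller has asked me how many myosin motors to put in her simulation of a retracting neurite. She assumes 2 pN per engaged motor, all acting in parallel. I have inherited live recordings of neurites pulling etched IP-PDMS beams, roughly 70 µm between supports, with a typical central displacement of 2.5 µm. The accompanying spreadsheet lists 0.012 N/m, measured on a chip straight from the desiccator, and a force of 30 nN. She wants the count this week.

Dividing gives 15,000 motors, but that count inherits any error in stiffness. Tens of nanonewtons is high against reported neuronal traction of roughly 5–11 nN, and the chip was measured dry. Submerging these beams can cut stiffness by about a factor of six. That would mean 5 nN and 2,500 motors. I'll send this as provisional, because the factor may not transfer beyond the one geometry and process it came from.

To get a firm count, I'll do the following.

1. I'll print and etch matching beams beside the substrate edge, then mount them at 90° so the AFM loads them as the neurites do.
2. I'll pick a calibrated tipless cantilever with stiffness k_c within threefold of 0.002 N/m.
3. Working in liquid, I'll press slowly on rigid substrate and then at midspan. The first slope over the second is S, and k = k_c/[(S − 1)cos²θ], with θ the cantilever tilt.
4. I'll repeat at 37°C in medium for the length of a recording. I expect little change even after two days, since wetting does nearly all the softening.
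5. I'll push out to the largest displacement observed, because gentle loads cannot establish linearity there. If the curve bends, I'll read forces directly from it.
6. I'll use only live frames, since fixing and drying distort beams, and require one cell per beam and recoil after release. Central pulls can be treated as point loads, with force equal to k times displacement. Pulls nearer a support need the higher local stiffness.
7. I'll divide each force by 2 pN and send her the distribution.

She may suggest using 192EI/L³ or finite elements instead. Without prestress, those can fall three to eight times below the wet stiffness, leaving her short of motors. Shrinkage tension might explain the gap, though that is untested. Nor will I multiply my measurement by an untensioned beam's large-deflection factor, which could inflate the count again.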